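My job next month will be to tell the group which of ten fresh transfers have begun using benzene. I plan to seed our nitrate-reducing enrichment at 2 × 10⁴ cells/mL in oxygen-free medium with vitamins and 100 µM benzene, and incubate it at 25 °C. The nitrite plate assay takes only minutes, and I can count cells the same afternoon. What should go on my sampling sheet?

I should put benzene by gas chromatography on the sheet and add three benzene-free bottles with matching inoculum and medium. If their nitrite keeps pace with the fed bottles, it is background. At this dilution, one such enrichment grows and makes around 0.5 mM nitrite without using any benzene, and its nitrite climbs more slowly when degradation does begin. My quick assays could therefore make unstarted bottles look well advanced. I will convert neither early nitrite nor growth into benzene consumed, and will list a transfer as started only when its benzene drops.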